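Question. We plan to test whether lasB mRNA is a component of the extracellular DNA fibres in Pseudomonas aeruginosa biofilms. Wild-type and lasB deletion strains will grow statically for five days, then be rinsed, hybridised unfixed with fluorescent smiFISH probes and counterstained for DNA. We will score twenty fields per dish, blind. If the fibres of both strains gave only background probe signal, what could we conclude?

Model answer. The test asks a probe to find its target within an undisturbed complex. Wherever neighbouring molecules cover the recognition site, abundant material can behave as though it were absent. Some tagged proteins slip through columns designed to catch the tag, possibly for this reason, and are caught better after incubation with mild detergent.

In this matrix, the fibre DNA shields the RNA bound to it. The wild type would therefore resemble the deletion strain whether or not its fibres held the transcript. We could conclude nothing about absence, however many fields we scored.

An informative experiment needs partial digestion before hybridisation. Give both strains 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Expect 0.05–0.1 mg/mL to open up the RNA with the fibres still visible, and select the lowest effective dose that preserves their continuity. Signal on wild-type fibres, with none on equally digested mutant fibres, would then support the transcript's presence.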